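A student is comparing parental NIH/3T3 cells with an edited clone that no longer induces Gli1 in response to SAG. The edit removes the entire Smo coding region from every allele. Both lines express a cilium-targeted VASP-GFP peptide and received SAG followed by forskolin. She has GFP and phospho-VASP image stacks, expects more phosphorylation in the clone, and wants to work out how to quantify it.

Begin with what sets phosphorylation. Forskolin raises cAMP, PKA phosphorylates the peptide, and active SMO opposes this. Predicting a high signal from absent Gli1 induction can fail when a mutant protein still suppresses the reporter, as W622A/R632A/R633A can, whereas A635S weakens suppression. This clone makes no SMO at all, so her ordinary prediction stands.

Each channel records ciliary fluorescence plus local background. Make sum projections, outline cilia on GFP, and dilate each mask by about ten pixels. The resulting ring estimates background, which subtraction removes.

Corrected phospho-VASP scales with the amount of reporter times the fraction phosphorylated. Corrected GFP scales with the amount alone. Dividing the mean intensities therefore cancels the amount:

R = (phospho-VASP in cilium − phospho-VASP in ring) / (GFP in cilium − GFP in ring).

She should compare biological replicate means of R, expecting the clone to exceed the parent. Experience with this reporter varies among labs, so she should verify that her forskolin dose gives an intermediate response that H89 blocks.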